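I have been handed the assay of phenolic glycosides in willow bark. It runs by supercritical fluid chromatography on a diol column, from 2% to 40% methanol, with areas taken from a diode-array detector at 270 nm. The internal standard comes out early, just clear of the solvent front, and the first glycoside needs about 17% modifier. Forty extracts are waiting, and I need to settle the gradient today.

Peaks eluting in CO2-rich mobile phase can have erratic areas when they are measured by electrospray, because the spray can pulse. With that detector, I would try starting near 13%, a few points below my first glycoside, to keep a noisy standard out of every ratio. My areas come from absorbance at 270 nm, though, so no spray is involved. The 2% start usefully holds the standard away from the solvent front. I will keep it, run the normal calibration and repeatability checks, and quantify the extracts from their area ratios.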